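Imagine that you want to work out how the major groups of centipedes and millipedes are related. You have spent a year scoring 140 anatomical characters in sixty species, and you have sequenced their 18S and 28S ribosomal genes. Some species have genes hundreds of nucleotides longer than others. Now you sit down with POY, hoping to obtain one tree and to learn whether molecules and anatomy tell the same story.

Those length differences arise because ribosomal RNA keeps a conserved folded core while its peripheral stems and loops grow and shrink. We must therefore infer which bases correspond.

Direct optimization makes that inference while choosing the tree. Hand it whole fragments plus anatomy, and it can save steps by sliding bases to fit the anatomical tree. You then see agreement that the analysis helped create. Equal costs will not protect you.

So let structure decide first. Align against folding templates, and verify stems through paired substitutions that preserve bonding. Declare the reliable columns prealigned, counting gaps as a fifth state. Leave only uncertain loops and stems unaligned, each in its own fragment. Insertions in different helices stay apart, however alike they look. Now add anatomy at weight one and search under equal costs.

Will an unconstrained tree be shorter? Usually, because extra freedom lowers cost, so that is no reason to choose it. The evidence for constraining is limited, and concerns stability rather than accuracy. Test it yourselves by swapping in another anatomical matrix and watching whether clades and alignments change.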